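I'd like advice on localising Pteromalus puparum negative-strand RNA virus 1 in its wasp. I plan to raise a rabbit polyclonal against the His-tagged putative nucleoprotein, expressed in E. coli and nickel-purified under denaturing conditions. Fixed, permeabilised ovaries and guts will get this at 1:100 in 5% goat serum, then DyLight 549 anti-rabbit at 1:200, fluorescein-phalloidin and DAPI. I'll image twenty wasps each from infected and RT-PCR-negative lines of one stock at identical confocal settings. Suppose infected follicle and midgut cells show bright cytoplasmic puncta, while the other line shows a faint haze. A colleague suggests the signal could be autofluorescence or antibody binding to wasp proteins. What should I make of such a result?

The red channel reports anything that fluoresces at those settings, plus wherever the primary or secondary antibody sticks. The useful question is what you would see without any viral nucleoprotein, and your negative line shows you that directly.

Autofluorescence is a fair concern, since insect gut contents, granules and yolk can glow, and a polyclonal at 1:100 can bind host proteins. But both lines come from one stock and receive the same staining and imaging, so these signals, along with any phalloidin bleed-through, should appear in both. The faint haze shows how much they contribute. To explain the puncta, infection would have to induce a bright pigment or cross-reacting protein in two quite different cell types. That is possible, but much less likely than an antibody detecting its own abundant antigen.

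The other candidate is bacteria, because a nickel-purified immunogen carries some E. coli protein and the serum may recognise gut microbes or symbionts. However, these would have to live inside both follicle and midgut cells and be confined to the infected line. The shared stock makes that unlikely, and your DAPI channel offers a check, as bacteria should show up as DNA-positive dots matching the puncta. The denatured immunogen is mainly a risk for missing the folded protein, which a bright signal would already have answered.

I would read the result as specific detection of the putative viral nucleoprotein in the cytoplasm of follicle and midgut cells, with the haze as background. Cytoplasmic puncta fit the inclusions that many negative-strand RNA viruses form, although staining alone doesn't establish that they are virions or replication sites. Infected tissue stained with pre-immune serum would be an easy extra reassurance for your colleague, but the matched negative line already answers the main objection.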